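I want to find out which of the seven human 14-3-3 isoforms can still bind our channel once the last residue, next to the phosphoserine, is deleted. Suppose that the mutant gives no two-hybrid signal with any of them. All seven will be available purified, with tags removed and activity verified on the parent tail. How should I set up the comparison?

Inactive protein is the first thing most people would query, but verifying each isoform on the parent answers that.

I would look harder at the all-or-nothing result from a single deletion. Remove something that two processes rely on, and their combined failure looks like the collapse of one. Spore researchers face this when they chelate calcium to withdraw a germination signal, and probably withdraw a necessary cofactor too.

Your residue is used by the kinase as well as by 14-3-3. Any assay that leaves phosphorylation to cells could make you write off isoforms that bind quite well.

Use synthetic phosphopeptides. Such a deletion can reduce phosphorylation while costing the phosphorylated tail only 3- to 23-fold in affinity for most isoforms, leaving it tighter than a functional native motif, though that range is only a starting guess for your channel. Estimate each Kd from that isoform's value for the parent. Titrate 10 nM labelled peptide with 1 nM to 100 µM protein, starting with gamma or eta, since sigma alone may miss binding. Assess phosphorylation independently, by comparing both tails in a short kinase reaction.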